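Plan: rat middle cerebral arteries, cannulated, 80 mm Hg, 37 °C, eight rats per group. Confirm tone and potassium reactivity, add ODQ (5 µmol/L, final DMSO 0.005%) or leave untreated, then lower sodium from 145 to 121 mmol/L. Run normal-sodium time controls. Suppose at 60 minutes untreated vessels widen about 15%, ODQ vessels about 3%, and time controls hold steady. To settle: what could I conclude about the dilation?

ODQ oxidises the haem of soluble guanylyl cyclase, preventing nitric oxide from stimulating cGMP production. A dilation that needs this pathway should therefore shrink with ODQ, while one that bypasses it should persist.

Only the ODQ vessels receive DMSO, so could the solvent explain the difference? At 0.005%, it is diluted 1 in 20,000, to roughly 0.7 mmol/L. That is twentyfold below the 0.1% routinely used as a vehicle in isolated arteries, and direct effects on tone generally need more still. Its osmotic contribution is also tiny beside a 24 mmol/L fall in sodium. It cannot plausibly remove 12 percentage points of dilation, so the untreated vessels are a fair comparison.

The steady time controls show that the widening is a response to the low-sodium solution, with no appreciable spontaneous loss of tone. ODQ cuts that response from 15% to 3%, or by about four fifths. I could conclude that the dilation depends largely on soluble guanylyl cyclase, consistent with nitric oxide–cGMP signalling.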